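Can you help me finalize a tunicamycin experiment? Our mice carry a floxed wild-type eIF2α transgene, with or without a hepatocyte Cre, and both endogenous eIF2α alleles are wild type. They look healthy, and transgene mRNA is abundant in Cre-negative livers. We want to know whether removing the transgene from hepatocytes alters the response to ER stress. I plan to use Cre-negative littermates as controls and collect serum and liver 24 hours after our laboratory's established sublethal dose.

The usual approach is to compare Cre-positive mice with Cre-negative littermates, and its weakness appears when the transgene is the controls' only source of wild-type protein. In a rescued S51A homozygote, for instance, mutant protein competes with the transgene's product, so a healthy animal with abundant mRNA can still fail under stress. Such experiments need littermates with an endogenous wild-type allele as controls.

Your mice already have two such alleles and make no mutant protein. Their stress response does not depend on a rescue, so Cre-negative littermates are the right controls for your question. Go ahead as planned.

1. Assign Cre-positive and Cre-negative littermates randomly to tunicamycin or vehicle, balancing age, sex, and litter. Choose group sizes from the variability of your main readout and the smallest difference you care about.

2. Dose by body weight at the same time of day, and keep feeding conditions the same across groups. Monitor the animals under your approved humane endpoints.

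3. Collect serum and liver at 24 hours. Fix a piece from the same lobe of each mouse, and freeze the remainder.

4. Confirm excision by PCR and loss of transgene mRNA. Expect some residual signal, because the liver contains cells other than hepatocytes. Blot for total eIF2α to see how much protein the deletion removes.

5. Measure eIF2α phosphorylation and CHOP induction for signaling. Assess injury with serum ALT and AST, TUNEL, and cleaved caspase-3, scoring sections blind to genotype.

6. Fit a model with genotype, treatment, and their interaction, using the mouse as the experimental unit. The interaction tells you whether deletion changes the response to tunicamycin. Report it with its confidence interval.

Interpret the result as the effect of removing extra eIF2α from hepatocytes that retain their normal endogenous supply. You do not need to breed heterozygotes or move the collection time.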